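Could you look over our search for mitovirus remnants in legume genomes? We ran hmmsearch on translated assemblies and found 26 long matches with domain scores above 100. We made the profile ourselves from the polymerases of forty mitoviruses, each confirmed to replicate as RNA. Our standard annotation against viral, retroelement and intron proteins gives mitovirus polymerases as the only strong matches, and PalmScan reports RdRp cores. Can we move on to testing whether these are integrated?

Most people would accept these as mitovirus-derived candidates and turn to the flanking DNA, and here that is right.

Strong scores become misleading when a profile has been trained partly on reverse transcriptase relatives, as has happened with Pfam PF05919 and PF00680. Such an alignment needs to be divided into two competing profiles. Yours contains only polymerases from confirmed RNA viruses, so there is no second group to separate. A comparison against reverse transcriptases is still appropriate with a clean profile, and your routine annotation has already supplied it.

Go ahead and extract several kilobases on either side of each match. Identify host genes or repeats in those flanks, then map the genomic DNA reads back and look for reads spanning both junctions. Check that depth across the element resembles that of its neighbours, and note whether the scaffold is nuclear or mitochondrial. Use junction PCR on genomic DNA where the assembly is doubtful. Report loci with supported host flanks as endogenous, and list the others as mitovirus-like sequences whose integration is unconfirmed.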